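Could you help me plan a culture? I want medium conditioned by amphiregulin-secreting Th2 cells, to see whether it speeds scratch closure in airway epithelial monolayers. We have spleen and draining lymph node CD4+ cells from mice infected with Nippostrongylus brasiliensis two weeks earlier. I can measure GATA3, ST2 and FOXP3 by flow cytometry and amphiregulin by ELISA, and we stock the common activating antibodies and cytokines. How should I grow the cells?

Most people would add IL-33 to anti-CD3/CD28, IL-4 and anti-IFN-γ, but restimulating helminth-primed Th2 cells suppresses the state you want. Even with IL-33 there, anti-CD3/CD28 leaves a smaller share and a smaller total of ST2+ cells. Cytokines alone can make primed cells tissue-resident-like. This is established only for Heligmosomoides polygyrus, so begin with a pilot for your worm.

Put 1.2 mL of total CD4+ cells, at 0.5 million/mL in complete RPMI, into uncoated 12-well plates. Supply human IL-2 at 100 U/mL and mouse IL-33 at 25 ng/mL, and harvest on day five. You can skip IL-4 and anti-IFN-γ. TSLP boosts yield only when paired with IL-25, at 25 ng/mL each, though less is known about those cells.

Include wells with IL-2 alone and wells with anti-CD3/CD28 plus both IL-2 and IL-33. Choose by absolute GATA3+ST2+FOXP3− counts, then confirm secretion by ELISA, because intracellular amphiregulin appears even in IL-2-only cultures that release almost none. For the scratch assay, include cell-free medium containing the same cytokines as a control.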